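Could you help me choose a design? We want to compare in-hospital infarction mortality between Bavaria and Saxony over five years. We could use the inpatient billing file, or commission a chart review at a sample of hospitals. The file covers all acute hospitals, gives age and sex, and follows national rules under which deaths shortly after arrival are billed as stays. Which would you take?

People will point out that the populations differ in age, but you have what you need to standardize for that.

The subtler question is whether an administrative step diverts part of your outcome before you count it. An acetone wash can do this in milk analysis, stripping fluorinated pollutants from magnetic particles, probably because their binding is partly hydrophobic. To skew your comparison, billing would have to divert early deaths differently in the two places. It does between Germany and the United States, where emergency deaths may become outpatient visits and American mortality reads low.

Your two states follow the same rules, and both keep those deaths in the file. Use the billing data, which will give you more cases for less work. Count every inpatient infarction, including same-day stays, divide hospital deaths within 30 days by that total, and standardize both states to one age and sex distribution.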